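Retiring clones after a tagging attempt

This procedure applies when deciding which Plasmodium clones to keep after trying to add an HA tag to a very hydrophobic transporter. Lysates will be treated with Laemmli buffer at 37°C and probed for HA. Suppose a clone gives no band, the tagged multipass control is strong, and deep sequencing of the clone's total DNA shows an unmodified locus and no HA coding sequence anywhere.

Hastily blaming sample temperature here would waste a blot on an untagged clone.

1. Recall when temperature matters. Informal experience with one protein indicates that a very hydrophobic Plasmodium protein can be missed at 37°C yet detected after room-temperature incubation. That requires a protein the antibody can recognise.
2. Read the sequencing result. This clone encodes no HA, so there is no signal to lose through aggregation, proteolysis or weak detection.
3. Accept the blank lane, because it matches the genotype. Retire the clone and continue screening as usual.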